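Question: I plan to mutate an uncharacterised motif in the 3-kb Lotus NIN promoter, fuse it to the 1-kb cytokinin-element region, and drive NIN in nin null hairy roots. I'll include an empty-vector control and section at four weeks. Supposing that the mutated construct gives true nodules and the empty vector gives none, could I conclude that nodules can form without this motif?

Best answer: Your enhancer is cut close to its core, and a minimal construct can overstate the harm that a mutation does. The Cyclops-binding element, for example, seems necessary for nodules with 1 kb of this region, but proves dispensable for them with 5 kb.

That mistake arises when a process vanishes and the motif takes the blame. In your scenario, the process survives. The short fragment may well lower your nodule counts, but weak rescue cannot make a missing motif present in the nodules that you do get. So yes, your conclusion would hold. Go ahead with 1 kb, and report that nodule formation can proceed without the motif.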